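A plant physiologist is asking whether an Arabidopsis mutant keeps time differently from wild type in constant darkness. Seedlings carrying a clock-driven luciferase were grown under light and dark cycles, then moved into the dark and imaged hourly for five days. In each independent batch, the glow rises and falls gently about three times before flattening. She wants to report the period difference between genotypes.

Describe each bump of light by its midpoint c and its width w at the mean level. The trace crosses upward at c − w/2 and downward at c + w/2. If midpoints recur every τ hours while width grows by Δw per cycle, then:

Upward interval = τ − Δw/2.

Downward interval = τ + Δw/2.

Thus, if only the mutant's bumps broaden by two hours per cycle, it looks an hour faster or an hour slower despite identical midpoint spacing. More seedlings would only make both answers more significant. Changing asymmetry similarly moves peaks and troughs.

It follows that she needs several views of each trace. Over one detrended window, she should average the intervals for upward crossings, downward crossings, peaks, and troughs separately, and also fit A·exp(−kt)·cos(2πt/τ + φ). She should compare genotypes for each estimate by permutation within batches, with Bonferroni correction, and publish all five differences. Agreement supports a direction, whereas significant contradictions establish none.

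Direct evidence of reversal is narrow, so she should check her plants with a second clock reporter.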